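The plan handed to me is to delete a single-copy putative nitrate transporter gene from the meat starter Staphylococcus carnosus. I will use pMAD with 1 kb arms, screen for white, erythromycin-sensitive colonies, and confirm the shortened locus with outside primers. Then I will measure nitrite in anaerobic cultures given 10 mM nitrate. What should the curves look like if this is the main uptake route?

I notice that none of these steps looks for the gene itself. Its absence is inferred from the gap left behind and from the departure of the carrier. Indirect evidence like this holds only if the sequence has not turned up anywhere else along the way, and counting copies beforehand cannot guarantee that.

A real null should release nitrite more slowly than the parent. A clone expressing the transporter from another position could give an intermediate or normal curve, with the very same short PCR band. I would probably credit a second transporter and go hunting for it.

Bacillus subtilis clones sometimes acquire a relocated copy of the target during pMAD deletion. It is a thinly documented finding, still unexplained, and may not extend to S. carnosus. It is enough, however, to make my prediction conditional on one more reaction. I will place two primers inside the segment being removed, avoiding anything shared with other transporters, and try them on several independent, restreaked candidates alongside a backbone PCR. The parent will be my positive control and water my negative, and a housekeeping amplicon will show that each preparation can be amplified. Clones that keep giving the internal band from fresh DNA will be discarded, and nitrite assays will wait for those that give none.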